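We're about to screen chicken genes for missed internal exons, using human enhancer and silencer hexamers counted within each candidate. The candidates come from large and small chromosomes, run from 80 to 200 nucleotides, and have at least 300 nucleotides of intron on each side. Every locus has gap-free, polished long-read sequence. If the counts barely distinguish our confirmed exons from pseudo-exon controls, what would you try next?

Most people would blame the assembly, but polished, gap-free loci make that unlikely.

I'd look at the missing local reference. When objects sit on uneven backgrounds, measuring only the object credits it with whatever its surroundings contribute. Chicken chromosomes differ in base composition, so chance motif matches probably vary too. You could be rewarding pseudo-exons for lying in favorable regions and rejecting real exons elsewhere, then discarding motif lists that were useful all along.

Try the normalized difference between each candidate and its flanks. In human genes it separates the classes better, particularly with silencers, because real exons stand out locally and most pseudo-exons blend in. For chicken, that remains a suspicion.

Drop the exon's outer 3 nucleotides at both ends. Pool 100 intronic nucleotides from each side, after skipping 20 before the exon and 6 after it. With De and Di as the fractions of exon and flank positions covered, compute (De − Di) / max(De, Di) separately for each list. Controls should center on zero, with confirmed exons above it for enhancers and below for silencers. Adopt it if it beats your original counts on held-out chicken loci.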